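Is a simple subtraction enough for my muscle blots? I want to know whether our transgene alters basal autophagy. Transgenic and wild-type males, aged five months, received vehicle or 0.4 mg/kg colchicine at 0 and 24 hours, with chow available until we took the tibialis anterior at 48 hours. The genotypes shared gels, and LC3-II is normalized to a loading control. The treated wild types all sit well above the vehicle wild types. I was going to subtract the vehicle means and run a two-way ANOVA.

Subtracting vehicle from colchicine in fed animals is the standard analysis, and its weakness is that it needs the drug to produce measurable accumulation. It usually does at 0.4 mg/kg/day, but laboratories differ for reasons nobody has established, so each colony needs checking. When fed wild types stay flat, a real genotype difference can be missed. That calls for approved groups fasted during treatment, since raising the dose to 0.6 mg/kg can kill mice.

Your treated wild types are well above their vehicle controls, so you have already passed that check. Your question also concerns basal autophagy, which leaves no reason to fast any animals.

Go ahead as planned. Within each genotype, take mean normalized LC3-II after colchicine and subtract the mean after vehicle. Fit the ANOVA to the individual mouse values, and report the genotype-by-colchicine interaction with its confidence interval, because that term compares the two increases. Show the wild-type response in your figure. If the genotypes differ, support the finding with vesicle counts from electron micrographs and check LC3 mRNA for a transcriptional change.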